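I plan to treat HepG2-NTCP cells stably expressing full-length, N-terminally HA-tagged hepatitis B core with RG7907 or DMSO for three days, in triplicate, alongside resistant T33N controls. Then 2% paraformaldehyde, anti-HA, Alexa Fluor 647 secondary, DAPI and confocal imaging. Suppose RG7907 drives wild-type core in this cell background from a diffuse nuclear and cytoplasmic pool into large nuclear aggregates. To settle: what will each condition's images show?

Only wild-type cells given RG7907 should show large nuclear aggregates. The expected images are as follows.

Wild type with DMSO will show diffuse Alexa Fluor 647 signal across the nucleus and cytoplasm, with few or no large foci.

Wild type with RG7907 will show bright, discrete HA-positive bodies within the DAPI outline, with a weaker diffuse signal, particularly in the cytoplasm. Their number and size will vary between cells.

T33N with DMSO should look diffuse, much like the wild-type vehicle control.

T33N with RG7907 should remain diffuse and resemble its own vehicle control, provided the dose is within the range the mutant resists.

RG7907 binds the pocket between core dimers and misdirects their assembly, drawing the dispersed protein into aggregates. T33N alters that pocket and greatly weakens the drug's effect. Aggregation in the wild type alone therefore ties the change to drug binding to core. Paraformaldehyde will preserve these structures, and anti-HA will detect them after the usual permeabilization.

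Could the HA tag distort the distribution? It might shift the baseline nuclear to cytoplasmic ratio somewhat, but it is only nine residues long and sits at the opposite end of the sequence from the arginine-rich C-terminal region that carries the main localization signals. It is also present in all four conditions, so it cannot by itself produce a change that requires both the drug and a sensitive binding pocket. A modest baseline shift would leave the contrast between diffuse staining and large aggregates intact.

Acquire all conditions with the same settings, chosen so that the aggregates do not saturate, and use z-stacks to place the foci inside nuclei. Scoring the fraction of HA-positive cells with nuclear aggregates in each replicate should give one high group and three near background.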